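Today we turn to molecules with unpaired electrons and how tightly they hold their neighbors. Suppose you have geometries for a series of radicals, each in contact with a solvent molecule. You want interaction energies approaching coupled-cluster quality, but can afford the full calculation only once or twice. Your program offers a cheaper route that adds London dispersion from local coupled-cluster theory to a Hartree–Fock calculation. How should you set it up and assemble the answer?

This route is called HFLD, and it involves two separate choices of determinant. The dispersion step must have a restricted one. It is tempting to reuse that for the Hartree–Fock term, but your default there should be unrestricted Hartree–Fock, or UHF.

Why? Dispersion is nearly the same whichever reference you use, so the Hartree–Fock term decides the difference. For hydrated aromatic radical cations, expect UHF to be closer by several tenths of a kcal/mol. Elsewhere, expect similar average accuracy. Spin polarization may be responsible, but that is unproven and the evidence is limited. You may remember UHF behaving badly in MP2. That tells you nothing about its ranking in HFLD.

First, run UHF on the complex and on each fragment in the complex's basis. Subtract the fragment energies from the complex's energy to get the counterpoise-corrected interaction.

Second, compute dispersion with quasi-restricted orbitals, or QROs, and add it to that UHF difference. Leave the QRO reference energies out of the sum. For high accuracy, use TightPNO with TCutPNO = 10⁻⁸ and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ, watching for failed virtual orbital localization in delocalized systems. Do not extrapolate the pair natural orbital space. NormalPNO with TCutPairs = 10⁻⁵ and def2-TZVP(-f) saves time for a few tenths of a kcal/mol, but is much less reliable for comparing binding motifs.

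Third, read ⟨S²⟩ for the complex and every open-shell fragment. A doublet should give 0.75 and a triplet 2. If you actually find strong contamination, compute the QRO and restricted open-shell totals too, because they may be better. A deviation of 0.2 is a caution rather than a firm boundary.

Finally, spend your expensive calculation on a representative complex, especially if the references disagree. Run DLPNO-CCSD(T) with local energy decomposition. If the nondispersive correlation term is large, as in hemibonded radicals, HFLD can underbind by several kcal/mol with every reference, and you need the full method.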